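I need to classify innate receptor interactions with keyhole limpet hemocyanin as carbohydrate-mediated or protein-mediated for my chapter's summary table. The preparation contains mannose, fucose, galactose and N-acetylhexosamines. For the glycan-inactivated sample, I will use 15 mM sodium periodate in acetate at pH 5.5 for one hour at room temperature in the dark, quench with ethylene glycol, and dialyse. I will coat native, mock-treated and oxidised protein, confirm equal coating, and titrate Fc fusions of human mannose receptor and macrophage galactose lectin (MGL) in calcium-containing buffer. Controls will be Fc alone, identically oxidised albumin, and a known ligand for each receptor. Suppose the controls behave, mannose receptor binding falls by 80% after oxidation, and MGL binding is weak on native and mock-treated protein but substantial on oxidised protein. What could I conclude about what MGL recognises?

Periodate cleaves sugars between adjacent hydroxyl groups and leaves aldehydes behind. It does not remove whole glycans, and residues without a suitable diol survive. My oxidised sample is therefore a glycoprotein with altered carbohydrate. The 80% fall in mannose receptor binding shows that the treatment damaged that receptor's ligands, but it cannot show that every sugar ligand has gone.

Equal coating rules out more protein on the plate as the source of the MGL signal, and the mock treatment excludes the acetate buffer and handling. The known ligand shows that MGL is active, so its weak binding to native hemocyanin is credible. Oxidation has evidently created or uncovered something. Could that be a protein site? Periodate can oxidise amino acids and disturb folding, and negative albumin does not exclude a site peculiar to hemocyanin. Still, a gain in binding gives me no particular reason to favour protein.

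MGL normally recognises terminal GalNAc through its calcium-dependent site. A GalNAc substituted at position three resists periodate, while a galactose capping it is vulnerable, so damage to outer sugars might improve access to inner ones. Clean removal of the cap usually requires reduction and acid hydrolysis, which makes me unsure of that route. Alternatively, the opened sugars could themselves bind MGL, or their aldehydes could capture its lysines. Negative Fc argues against indiscriminate capture, but albumin normally lacks glycans and cannot model a surface of oxidised sugars. Thus the whole increase could depend on carbohydrate, and entering it as protein-mediated would invert the answer.

I will record MGL as binding native hemocyanin weakly, with periodate-induced binding to an undetermined ligand. I think altered glycan is the likeliest source, but before saying so in the table I will test competition with free GalNAc against a non-binding sugar. Selective inhibition would implicate the lectin site, although even that would explain only the oxidised material and would not classify the native interaction.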